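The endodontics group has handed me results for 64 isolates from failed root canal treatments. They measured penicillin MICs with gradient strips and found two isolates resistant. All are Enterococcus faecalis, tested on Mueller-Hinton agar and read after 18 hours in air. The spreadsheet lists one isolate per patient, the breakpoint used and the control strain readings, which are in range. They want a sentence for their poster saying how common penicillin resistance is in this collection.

Oral isolates, penicillin strips and a low count make me stop to check what was grown. With fastidious anaerobes or anaerobically grown Capnocytophaga, strips tend to read penicillin MICs too low, and resistant isolates get filed as susceptible. For such a collection I would retest the susceptible isolates by agar dilution before calling resistance uncommon.

These are E. faecalis, though, which grows quickly and was read after a night in air. That concern does not carry over to this setup, and I have no reason to request a round of dilution plates on its account.

So this is an ordinary proportion. The controls passed and no patient is counted twice. Two divided by 64 is 3.1%, and the Wilson 95% interval runs from about 0.9% to 10.7%. I will ask them to put the breakpoint in their methods box and send this sentence: "Penicillin resistance was uncommon in this collection, occurring in 2 of 64 E. faecalis isolates by gradient strip (3.1%, 95% confidence interval 0.9% to 10.7%)."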